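How can a sample gain diversity without anything evolving? I've been reading about viral RNA sequenced from artificial bloodmeals. A tiny fraction of bases are miscopied, probably after oxidation in the blood, and pass as rare variants. The reads are of good quality, but there are so many normal bases that slight damage yields a crowd of novelties.

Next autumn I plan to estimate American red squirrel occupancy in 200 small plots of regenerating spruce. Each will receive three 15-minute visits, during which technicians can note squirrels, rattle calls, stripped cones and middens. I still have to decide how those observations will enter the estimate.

Again I see many ordinary cases, each with a small chance of being read as a find. Squirrel-free plots match the normal bases. Last year's cone scales, or a rattle from just beyond the boundary, match the damage: accurately perceived, but wrongly interpreted. I'd guess that occupancy will err upwards, making young forest look like better habitat than it is.

The sequencing advice is to examine each kind of base change separately, which suggests separating my signs. But deleting a suspect kind could cost me most of my real detections, and I have no clean baseline to substitute.

Instead I'll model two probabilities per sign, one for detection where squirrels live and one for false detection where they don't. To separate them, technicians will grade every observation under written rules. A squirrel clearly seen working a midden inside the plot will be unambiguous, with false detection fixed at zero. Unattended middens, cones, glimpses and rattles will be ambiguous. I'll test my guess by refitting without false detections and seeing whether occupancy climbs.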